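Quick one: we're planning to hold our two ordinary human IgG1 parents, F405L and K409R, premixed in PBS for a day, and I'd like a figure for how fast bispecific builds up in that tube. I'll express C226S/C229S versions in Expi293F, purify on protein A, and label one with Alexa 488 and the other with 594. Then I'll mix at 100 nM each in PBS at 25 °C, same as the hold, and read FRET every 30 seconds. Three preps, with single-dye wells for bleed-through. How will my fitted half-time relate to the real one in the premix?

I'll start with what must come apart for an arm to swap. In the mutants, half-molecules are held together mainly by the CH3 interface, which F405L and K409R weaken. I'd roughly expect dissociation over minutes to hours, followed by trapping as the more stable heterodimer. The ordinary parents also have two hinge disulfides, so when their CH3 domains part, the halves remain tethered and close again.

Could the serines distort the kinetics? They leave CH3 untouched, so I'd expect a reasonable imitation of a reduced hinge, perhaps within a few-fold. But your premix is in plain PBS, with nothing added to reduce that hinge.

Could stray thiols do it? Controlled exchange typically uses about 25 to 75 mM 2-mercaptoethylamine for hours. Allowing roughly 0.1 to 1 free thiol per antibody, your 200 nM total protein supplies 20 to 200 nM, mostly buried. That is at least a hundred thousand times less, while the hold is only about five to fifteen times longer. Any molecules with hinges already open could exchange, but that small pool would soon run out.

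So your fitted half-time won't describe the premix, and no scaling factor will convert it. The mutants should exchange readily, while the real parents should form essentially no bispecific in a day, barring reductant carryover or reduction during harvest. To get your figure, hold the actual parents in PBS and measure bispecific at 0 and 24 hours by cation exchange or intact mass spectrometry, with a reduced and reoxidised aliquot as the positive control.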